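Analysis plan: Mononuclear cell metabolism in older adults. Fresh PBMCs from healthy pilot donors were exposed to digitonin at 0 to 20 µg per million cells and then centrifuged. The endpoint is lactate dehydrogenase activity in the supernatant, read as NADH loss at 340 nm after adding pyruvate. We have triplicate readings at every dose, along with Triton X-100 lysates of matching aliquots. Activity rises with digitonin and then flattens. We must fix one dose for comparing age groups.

We will use the lowest dose that lies securely on the activity plateau for all pilot donors.

Maximizing the signal gives too much digitonin when PBMCs must go on to respire, because that dose depresses uncoupled capacity. Such work requires full respirometry runs to find where ADP-stimulated and uncoupled rates agree and remain high. Our endpoint is a soluble cytosolic enzyme in a supernatant and needs no working respiratory chain, so the release curve answers the question directly.

For each well, we will fit the initial linear absorbance slope and subtract a blank lacking pyruvate. Triplicates will be averaged and converted to activity per million cells. Dividing by the activity of the matching Triton lysate will confirm that the plateau represents nearly complete release.

The selected dose, cell density, temperature and exposure time will then be held constant. Age groups will be compared with the donor as the unit of analysis, and we will report the difference with its 95% confidence interval.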